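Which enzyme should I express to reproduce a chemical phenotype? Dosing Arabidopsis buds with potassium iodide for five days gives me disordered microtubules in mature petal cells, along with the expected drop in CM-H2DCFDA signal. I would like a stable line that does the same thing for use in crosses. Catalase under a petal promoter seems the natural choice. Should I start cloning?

First find out what the line would have to reproduce. Choosing catalase assumes that iodide acts solely through H2O2 loss, but repeated doses also raise the superoxide signal in mature petals. Either change might disturb microtubules, and catalase may not produce the same combination. Findings vary between labs, so test your material before spending months on transformants.

Repeat your treatment alongside mock and a superoxide-scavenging control, 5 mM n-propyl gallate. At stage 14, stain some petals with CM-H2DCFDA and their siblings with 40 µM dihydroethidium (DHE) for 30 minutes. Image DHE at 514 nm excitation and 520–600 nm emission, fixing the gain on iodide petals, which will probably be brightest. Calculate background-subtracted treated/mock ratios in the middle of the adaxial blade. Expect iodide to put CM-H2DCFDA below one and DHE above one.

If so, a sensible but untested next step is to add just enough propyl gallate to the iodide to return DHE to mock levels. Excess can cause defects itself. Persistent disorder would favour trying catalase, whereas recovery would suggest that superoxide contributes.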